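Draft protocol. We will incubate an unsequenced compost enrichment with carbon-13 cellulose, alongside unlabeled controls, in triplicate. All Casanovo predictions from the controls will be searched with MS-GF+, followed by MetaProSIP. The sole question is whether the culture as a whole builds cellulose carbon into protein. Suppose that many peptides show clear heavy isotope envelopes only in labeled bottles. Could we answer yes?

Comments. This resembles designs in which surplus candidates steal a limited number of assignments. Wrong same-mass predictions can displace correct peptides irretrievably, which is why tracing label to taxa calls for filtering above 0.99 before searching.

That displacement may well happen here, but it only harms conclusions that depend on which sequence won or how many were recovered. Yours depends on measured isotope envelopes. A misnamed peptide still contains its heavy carbon, and misnaming cannot create a shift confined to labeled bottles. You could answer yes, so proceed as drafted.

1. Search the full prediction list at a 1% false discovery rate.
2. Compare envelopes between labeled bottles and controls.
3. Report incorporation by the culture as a whole.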